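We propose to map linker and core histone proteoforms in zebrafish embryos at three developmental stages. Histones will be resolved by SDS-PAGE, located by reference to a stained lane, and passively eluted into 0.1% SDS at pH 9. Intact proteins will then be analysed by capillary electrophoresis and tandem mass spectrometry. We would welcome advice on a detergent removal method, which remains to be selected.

The open step matters because this project counts molecular forms, and the sample must pass through a potentially reactive treatment before they are counted. Forms generated on the way are reproducible and can look entirely biological. In plant splicing assays, for instance, PCR of unspliced bZIP60 template gives a faint peak at the spliced position, probably a copying error caused by hairpins.

The equivalent risk here lies in the default method, acetone precipitation. Applied to a basic eluate, it adds peaks at intervals of 98 Da, most likely because condensed acetone reacts with the histones. The map would gain fictitious proteoforms while the real ones read low. Acetone can in addition leave H1 below detection, defeating the linker histone aim.

I recommend that the authors specify trichloroacetic acid at about 25%, since a colder or briefer acetone step is not a reliable safeguard. They should add one-third volume of 100% (w/v) acid, incubate on ice for 30 minutes, and collect the pellet, which retains H1 and can be redissolved. Acetone should appear only as two ice-cold washes after acidification, and must be gone before the basic sample buffer is added.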